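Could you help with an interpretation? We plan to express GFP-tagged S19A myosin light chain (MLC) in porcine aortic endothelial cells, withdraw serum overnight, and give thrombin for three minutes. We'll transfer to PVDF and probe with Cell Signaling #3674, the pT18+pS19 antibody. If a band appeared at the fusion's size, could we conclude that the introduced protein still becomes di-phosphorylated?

Most people would worry about endogenous MLC, but GFP moves your protein well clear of it. My concern is that a single reagent is naming a product in a setting where its selectivity hasn't been shown. Markers often turn out to be shared with something the original survey omitted, which then gets mistaken for the target. Two genes used to single out mouse brain microglia for removal, for instance, are also active in certain lung macrophages, so those cells disappear too.

What native lysates largely omit is MLC phosphorylated only at T18, which your mutant supplies. You would be calling one phosphate two.

On blots, #3674 detects T18-phosphorylated S19A, probably because binding rests mainly on pT18, although it looks strictly di-phospho-specific in native lysates and immunofluorescence. Add identically tagged wild type, which should be positive, and T18A and T18A/S19A, which should be blank. Then run the lysates on 10% gels with 30 μM Phos-tag and 60 μM MnCl2, and confirm that the S19A signal aligns with mono-phosphorylated wild type on a parallel total-MLC blot.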